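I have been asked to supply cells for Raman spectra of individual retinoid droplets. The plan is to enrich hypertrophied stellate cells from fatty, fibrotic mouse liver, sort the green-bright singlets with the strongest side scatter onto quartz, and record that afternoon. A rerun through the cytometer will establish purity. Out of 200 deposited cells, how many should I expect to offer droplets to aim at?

My first thought is nearly all, but nothing in this plan actually looks at a droplet. It ranks cells on a stand-in and takes the winners. When something other than the desired structure can also raise the stand-in, stricter selection may make the sample worse, and rereading the marker won't expose that.

Scatter is my stand-in, and among these green cells the strongest scatterers mostly arrive opaque, glowing right across the cytoplasm. Damage is the probable explanation, though it hasn't been established. I should expect roughly 50 useful cells out of 200, despite a reassuring rerun. I might even conclude, wrongly, that these livers contain few cells with well-formed droplets.

So I will cap side scatter and collect from the middle band. I need a linear axis, since a logarithmic one squeezes the bands together, and I'll use 561 nm scatter if available, to avoid any contribution from droplet fluorescence excited at 488 nm. I'll test-sort both bands, classify 100–200 cells apiece by phase contrast and green fluorescence, and draw the cap where opacity becomes the rule. Then about 100 of my 200 should be intact, with wide variation, and I'll choose those by eye for spectra.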